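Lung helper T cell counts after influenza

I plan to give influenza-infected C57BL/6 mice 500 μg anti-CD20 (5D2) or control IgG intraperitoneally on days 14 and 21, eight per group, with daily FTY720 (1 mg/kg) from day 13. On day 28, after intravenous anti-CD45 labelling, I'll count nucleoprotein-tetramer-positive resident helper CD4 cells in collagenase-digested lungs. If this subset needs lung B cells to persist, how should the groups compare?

I first wonder what else the anti-CD20 could remove. A few T cells carry low levels of CD20, but mimicking dependence would require killing a large share of the CD4 cells, which is unlikely. Treatment also begins after priming, and other tetramer-positive lung subsets offer a handy comparison. Tissue B cells deplete less readily than blood B cells, although two 500 μg doses should reduce them substantially, which I can confirm in the same digests.

FTY720 lowers circulating lymphocytes and limits replenishment from lymph nodes, but it does so in both groups and should leave established residents largely in place. The brief anti-CD45 pulse marks vascular cells without time to deplete them, and the tetramer is added only after harvest.

Collagenase digestion can trim markers such as CXCR5, and NAD released from damaged tissue can kill P2X7-rich resident cells. That lowers yield, but both groups share the loss, so it is unlikely to create or erase a substantial difference.

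I therefore expect fewer intravenous-CD45-negative, tetramer-positive resident helper cells per lung after anti-CD20 than after control IgG on day 28. The loss will probably be partial, with the FR4-high, PSGL1-low helper subset falling while Th1-like resident cells are comparatively spared.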